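Why might a sound piece of retina fail to respond to light? In tissue cut from a chick's eye, corners tend to start a spreading wave of depolarisation that suppresses responses, probably because of small injuries. Rounded pieces are therefore preferred. In general, what looks like poor function may be a specimen's answer to being handled.

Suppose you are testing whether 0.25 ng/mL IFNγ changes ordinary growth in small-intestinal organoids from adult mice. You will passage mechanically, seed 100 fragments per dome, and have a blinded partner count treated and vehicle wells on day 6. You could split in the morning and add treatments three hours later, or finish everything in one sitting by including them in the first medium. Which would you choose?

Look for damage shortly before a test of normal function, because cells in its aftermath may be unusually easy to suppress.

| Element | Retina | Organoids |
|---|---|---|
| Handling | Cutting corners | Fragmenting |
| Consequence | Suppressive wave | Sensitivity to IFNγ |
| Low reading | Light response | Viable count |
| False conclusion | Unresponsive tissue | Toxic dose |

The cases share a pattern, with no common mechanism known. Corners can be avoided, but passaging requires breakage, so the remedies differ.

Choose the three-hour gap. Even 0.25 ng/mL impairs establishment immediately after disruption, and vehicle controls cannot correct for it. After 90 minutes of recovery, it no longer does. Feed cytokine-free medium first and keep the delay equal across wells. Replenish treatments after two days and remove them after about four, a working limit chosen because five days reduces stem cells.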